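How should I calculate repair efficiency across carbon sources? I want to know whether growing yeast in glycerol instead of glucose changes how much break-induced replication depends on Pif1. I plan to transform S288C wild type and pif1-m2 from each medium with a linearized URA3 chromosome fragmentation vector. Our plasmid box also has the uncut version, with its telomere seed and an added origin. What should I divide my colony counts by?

Most people would reach for the uncut version, since it needs no repair. However, such a seed-bearing circle can give no transformants in S288C pif1-m2, leaving you nothing to divide by. Use pRS416, a seed-free URA3 plasmid that does transform this mutant. For each strain and medium, transform competent cells in parallel with 100 ng of linearized vector or 100 ng of pRS416, then divide vector colonies by pRS416 colonies. Changing the control shifts the calculated efficiency, so set aside values based on the uncut circle and measure wild type against pRS416 too, in both media.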